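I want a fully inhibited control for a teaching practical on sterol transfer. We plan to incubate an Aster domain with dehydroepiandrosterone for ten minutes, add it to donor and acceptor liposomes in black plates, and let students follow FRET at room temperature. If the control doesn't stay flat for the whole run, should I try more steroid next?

Look first at how the protein meets its inhibitor in one environment and works in another. A greasy ligand that fills a binding site in buffer can drain away once membranes offer it somewhere else to go, so the block wears off. Your liposomes probably take up steroid in this way. A higher dose would prolong the flat stretch, and a quick trial run could persuade you that you had your control.

Aster domains preincubated with excess steroid give a dose-dependent lag and then rapid transfer, so the opening slope exaggerates lasting inhibition. Try giving the steroid two minutes with the liposomes, then adding protein to about 125 nM. This nearly removes the lag, but inhibition is incomplete in either order. Read for at least ten minutes, label those wells "partially inhibited", and use protein-free wells for your flat line.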